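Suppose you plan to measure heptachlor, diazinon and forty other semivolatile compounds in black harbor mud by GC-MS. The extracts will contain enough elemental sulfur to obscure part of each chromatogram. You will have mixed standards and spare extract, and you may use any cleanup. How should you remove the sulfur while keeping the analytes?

Analysts usually choose tetrabutylammonium sulfite because EPA warns that copper powder may affect pesticides, but that overlooks sulfite's own losses. Each result reflects the amount extracted times the fraction surviving cleanup, so that fraction should decide. In clean solvent, coarse, acid-activated, rinsed copper leaves roughly 80–90% of both pesticides after refrigerated overnight contact, and fewer semivolatiles recover poorly than with sulfite. The fraction in mud extract is unknown, so treat spiked and unspiked aliquots and calculate recovery = (spiked − unspiked) / added. Try granules first, and keep them if recovery suffices and sulfur disappears.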